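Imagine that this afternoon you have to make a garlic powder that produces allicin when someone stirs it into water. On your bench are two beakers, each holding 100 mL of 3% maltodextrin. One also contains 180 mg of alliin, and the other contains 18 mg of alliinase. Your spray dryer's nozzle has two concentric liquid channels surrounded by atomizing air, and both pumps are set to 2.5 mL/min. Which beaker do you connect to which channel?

Send the alliin down the middle and the enzyme around it. I know you want to tuck the protein safely inside, but it tolerates gentle drying in maltodextrin, and hiding it costs upward of a fifth of your allicin. Why? The center of a droplet dries last. We think the small alliin molecules wander in, find active enzyme, and get used up before you ever collect the powder. Enzyme fed outside is immobilized early in the crust. That movement is inferred, so try both connections, dissolve each powder, and measure allicin an hour later.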